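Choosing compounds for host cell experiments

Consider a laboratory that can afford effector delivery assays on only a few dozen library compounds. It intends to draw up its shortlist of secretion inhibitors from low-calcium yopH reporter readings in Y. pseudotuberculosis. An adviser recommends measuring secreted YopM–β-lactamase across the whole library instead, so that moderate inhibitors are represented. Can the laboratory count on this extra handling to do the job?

Yes, the fusion assay detects inhibition that the reporter misses. A reporter-based shortlist can omit compounds that lower secretion by 30–50%, even though such compounds can reduce delivery into host cells. Whether each candidate does so is for the cell assay to establish.

Centrifuge every treated culture, assay its supernatant with nitrocefin, and select decreases that exceed replicate variation. After excluding toxicity and β-lactamase inhibition, examine several secreted proteins on gels. Fill the shortlist from these confirmed inhibitors, reserving places for moderate ones.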